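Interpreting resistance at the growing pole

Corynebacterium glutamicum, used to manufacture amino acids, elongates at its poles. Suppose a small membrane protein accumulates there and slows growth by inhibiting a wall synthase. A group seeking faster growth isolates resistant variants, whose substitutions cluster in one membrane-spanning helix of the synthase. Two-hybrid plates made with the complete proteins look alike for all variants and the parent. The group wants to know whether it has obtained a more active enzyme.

The decisive step is to see whether the inhibitor still reaches the poles. Replace the native synthase gene with each variant, label the inhibitor and an independent polar marker, and score the fraction of marked poles that contain inhibitor. A blot must show comparable amounts of intact fusion, because degradation also produces diffuse fluorescence.

The plates cannot settle this question. A helix substitution can eliminate recruitment in the native cell without visibly altering the full-length signal. Overexpression or additional contacts may be responsible, but the cause and frequency of this discrepancy are unknown.

Next, use truncations and domain swaps to seek a stable inhibitor segment that localizes by itself, whether or not it slows growth. If one exists, test it by two-hybrid assay against parent and variant synthases, alongside the complete inhibitor. Confirm by co-immunoprecipitation from Corynebacterium, normalizing recovery to wild type across replicates.

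Lost polar localization and weaker segment binding, in cells that grow normally without inhibitor, support impaired recruitment. Persistent localization would justify investigating activation or tolerance.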